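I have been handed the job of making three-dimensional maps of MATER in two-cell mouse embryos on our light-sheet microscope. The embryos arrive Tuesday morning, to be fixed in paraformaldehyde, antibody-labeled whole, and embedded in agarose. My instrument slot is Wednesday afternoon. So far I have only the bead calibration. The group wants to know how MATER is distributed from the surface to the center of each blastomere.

My instinct is to spend the spare night in primary, but that could give this lattice protein a false bright shell, whichever microscope I use. Leaving fixed embryos in buffer until Wednesday would do likewise, because elapsed time drives it. So on Tuesday I will fix, permeabilize, wash, and immediately give one hour of primary at room temperature. Only then can they wait in buffer at 4 °C for Wednesday's secondary. Labs disagree about this effect, so I will also hold a few overnight before staining and see whether their edge-to-center ratio climbs.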